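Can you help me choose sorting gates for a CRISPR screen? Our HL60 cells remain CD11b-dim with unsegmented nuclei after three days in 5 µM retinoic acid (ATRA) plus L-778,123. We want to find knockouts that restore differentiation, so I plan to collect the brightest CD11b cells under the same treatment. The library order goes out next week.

Hold the order until you know that differentiation needs restoring. This inhibitor produces dim, unsegmented cells even while they differentiate, so your screen might select for CD11b delivery instead. Compare Day 3 ITGAM, ITGB2 and JAML transcripts across untreated, inhibitor-only, ATRA-only and combined cultures. Also remove both agents from replicate wells at 24 hours, then test surface markers and respiratory burst on Day 3. If the combination shows ATRA-like induction well above both baselines, and washed cells gain markers and burst, rethink the screen's premise, however round the nuclei remain.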